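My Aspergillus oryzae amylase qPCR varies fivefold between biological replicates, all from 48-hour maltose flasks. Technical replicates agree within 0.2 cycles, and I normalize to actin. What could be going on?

My best bet is that your flasks differ in how much maltose remains at 48 hours. Amylase transcripts fall sharply as the inducer runs out, so small growth differences become large expression differences. Measure residual sugar, pH and biomass, and see whether expression tracks them.

Next comes uneven pellet size, which alters oxygen supply. Inoculate baffled flasks with a counted million fresh conidia per mL. Actin can also drift in ageing cultures, so if its Cq varies by over a cycle at equal input, check RNA integrity and add a second reference, such as histone H4.

For the repeat, pregrow for about 20 hours on glycerol, wash, and transfer equal amounts into fresh 1% maltose. Harvest after three to four hours, filtering and freezing in liquid nitrogen within a minute.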